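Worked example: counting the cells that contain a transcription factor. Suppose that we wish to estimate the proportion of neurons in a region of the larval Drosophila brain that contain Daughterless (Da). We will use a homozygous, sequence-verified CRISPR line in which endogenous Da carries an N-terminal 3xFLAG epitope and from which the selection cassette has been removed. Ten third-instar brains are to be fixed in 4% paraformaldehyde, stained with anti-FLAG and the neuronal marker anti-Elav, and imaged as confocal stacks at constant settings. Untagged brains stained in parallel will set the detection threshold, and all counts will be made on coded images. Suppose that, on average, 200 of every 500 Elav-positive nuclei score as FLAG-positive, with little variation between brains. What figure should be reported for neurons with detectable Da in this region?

The obvious estimate is 200/500, or 40% of neurons. The untagged brains define background, and coding the images keeps expectations out of the scoring.

Could the tag undo this? An N-terminal epitope might alter how well Da activates transcription. However, we are counting nuclei that contain the protein, and a somewhat weaker activator would stain just as well. To change the count, the tag would have to disturb Da enough to alter which neurons form, or to move many nuclei across the detection threshold through feedback on its own expression. There is little reason to expect that here. The epitope is only about two dozen amino acids long, the gene retains its native regulatory sequences, and the cassette is gone. Moreover, Da is essential for embryonic development, and these larvae have reached the third instar with the tagged protein as their only zygotic source, which argues against serious loss of function.

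The straightforward reading holds. Report that approximately 40% of Elav-positive neurons in this region contain detectable Da, giving the standard deviation across the ten brains.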